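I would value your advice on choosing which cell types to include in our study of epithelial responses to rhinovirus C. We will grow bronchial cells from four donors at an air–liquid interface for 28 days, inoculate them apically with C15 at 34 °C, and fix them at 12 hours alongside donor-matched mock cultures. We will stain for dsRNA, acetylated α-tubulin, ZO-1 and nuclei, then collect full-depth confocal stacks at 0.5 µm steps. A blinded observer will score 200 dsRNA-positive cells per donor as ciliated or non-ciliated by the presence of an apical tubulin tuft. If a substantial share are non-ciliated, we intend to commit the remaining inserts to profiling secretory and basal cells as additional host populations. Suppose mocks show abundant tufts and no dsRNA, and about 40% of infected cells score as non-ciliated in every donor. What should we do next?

A consistent 40% is too large to put down to occasional scoring mistakes, particularly with a blinded observer and 800 cells. The clean mocks argue against nonspecific dsRNA staining, and their abundant tufts show that the cultures differentiated and the tubulin stain works. Full-depth stacks at 0.5 µm, with ZO-1 outlining apical borders, should rarely miss a tuft that is present. I would accept that many infected cells have none.

Were those cells without cilia when the virus entered? Rhinovirus C uses CDHR3, which in airway epithelium is expressed predominantly by ciliated cells. Basal cells are also poorly accessible to an apical inoculum while the junctions remain intact. Meanwhile, rhinovirus replication disrupts the host cell, and infected ciliated cells can lose their cilia, although some laboratories find this loss and others do not. Twelve hours is enough for roughly a full replication cycle, so the time point does not exclude that damage. Your mocks cannot test it, because their cells were never infected.

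If infection strips or disorganises the tuft, your scoring will relabel a damaged ciliated cell as another cell type. The same injury would occur in every donor, so reproducibility does not distinguish it from a broader host range. You could then spend the remaining inserts profiling secretory and basal cells, and interpret their bystander responses to interferon as the responses of infected hosts.

Identity therefore needs evidence that outlasts the cilia. Multiciliated cells contain a large array of basal bodies, which can remain after the shafts are lost. Secretory and basal cells also have positive markers of their own, whereas a missing tuft identifies neither.

I think deciliated ciliated cells are the likelier explanation for most of the 40%, although some true secretory infection remains possible. Hold the remaining inserts, and use spare fixed material or one insert per donor to stain dsRNA with a basal body marker such as centrin, alongside SCGB1A1, MUC5AC and KRT5 in split panels. Add a host population only if infected cells positively carry its markers.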